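Protein purifiers naturally assume that a disordered fragment has no shape to lose. Yet a fragment with two binding motifs can emerge from denaturant with both present and the weaker one scarcely working, possibly because local structure that aligned them fails to return.

Users of yeast two-hybrid assays, which report binding in the nucleus, often cut off a protein's membrane anchor to help it get there. Real interactions can disappear, perhaps because the anchor provides contacts or positions the partners. Each convenience spares the apparent binding site while disturbing its support.

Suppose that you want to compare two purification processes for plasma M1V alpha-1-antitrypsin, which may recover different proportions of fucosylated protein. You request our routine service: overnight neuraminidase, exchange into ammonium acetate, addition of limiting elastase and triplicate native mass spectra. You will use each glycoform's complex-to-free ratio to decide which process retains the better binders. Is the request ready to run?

One step alters the molecule solely to ease measurement, and does so before function is tested. Such steps can make a real contribution invisible. Our digestion is the counterpart of the denaturant or the anchor deletion, and fucose is the surviving feature that stops working.

In sialylated M1V, monofucosylation favours complex formation, probably by repositioning the glycan's outer arms. After neuraminidase, mono- and non-fucosylated forms behave essentially identically. You would undervalue whichever process retains more of the fucosylated form.

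Please amend the request to include an undigested aliquot from each process, with the same substoichiometric elastase dose and at least three independent reactions. We will confirm complete digestion in the treated aliquots, pair resolved peaks 146 Da apart, and report their relative ratios under both conditions. Choose your process from the undigested results. Request this check for every new protein or variant, since antichymotrypsin, for example, keeps its fucose effect after desialylation.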